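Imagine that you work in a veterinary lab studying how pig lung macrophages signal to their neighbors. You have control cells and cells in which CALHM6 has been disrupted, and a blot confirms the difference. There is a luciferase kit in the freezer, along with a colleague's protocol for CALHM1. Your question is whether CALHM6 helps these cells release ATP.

ATP in a supernatant can report on a channel only if that channel had a chance to act. In mammalian cells, CALHM6 appears to be mostly internal, moving to contact sites when macrophages are activated. That is probably why your colleague's approach, a short spell without calcium, works for CALHM1 yet draws no detectable ATP through CALHM6, however dark the band.

So give the cells a stimulus, and give them time. Leave equal numbers in ordinary medium, calcium included. Add 50 µg/ml poly(I:C) and 100 ng/ml LPS, along with 1 mM ARL 67156 to restrain the enzymes that destroy ATP. Wait three hours at 37°C, and sample that same medium. For each cell type, subtract the reading from wells given only the inhibitor. The control rise minus the disrupted rise is your answer.

Think in nanomolar terms, and check LDH, because a few burst cells could fool you. Remember, too, that this recipe comes from limited work in mice. For pigs, you should run your own time course.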